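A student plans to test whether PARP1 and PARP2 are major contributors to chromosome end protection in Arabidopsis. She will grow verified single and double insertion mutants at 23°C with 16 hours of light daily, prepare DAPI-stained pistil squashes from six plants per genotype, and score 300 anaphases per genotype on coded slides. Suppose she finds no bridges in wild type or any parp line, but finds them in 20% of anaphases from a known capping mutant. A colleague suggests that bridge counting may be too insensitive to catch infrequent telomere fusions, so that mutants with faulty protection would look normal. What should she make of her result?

The obvious reading is that chromosome ends stay protected without PARP1 and PARP2. Uncapped ends tend to fuse, and the resulting dicentric chromosomes form anaphase bridges. She sees none, even in the double mutant, where neither enzyme can cover for the other.

Could the assay be too insensitive? To overturn her conclusion, it would have to miss a major capping defect. Yet the known mutant gave about 60 bridged anaphases out of 300, so her squashes and scoring readily detect one. Zero in 300 puts the rough 95% upper limit at 1%, treating anaphases as independent, which is twentyfold below that control. Even a true rate of 2% should have produced about six bridges. Rarer fusions could escape her, and fusion PCR might find them, but they would indicate at most a small contribution, and she asked about a major one.

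Her straightforward reading holds: under these growth conditions, PARP1 and PARP2 are not major contributors to chromosome end protection, either singly or together.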